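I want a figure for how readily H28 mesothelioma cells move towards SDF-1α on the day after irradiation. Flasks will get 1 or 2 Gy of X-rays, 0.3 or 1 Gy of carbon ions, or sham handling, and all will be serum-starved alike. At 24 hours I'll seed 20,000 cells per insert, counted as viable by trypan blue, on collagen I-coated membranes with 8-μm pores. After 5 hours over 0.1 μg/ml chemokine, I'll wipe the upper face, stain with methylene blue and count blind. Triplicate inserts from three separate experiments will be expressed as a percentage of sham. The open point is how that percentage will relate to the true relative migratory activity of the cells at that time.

A transwell count reflects how many living cells were loaded and what fraction of them attach and cross in the time allowed. Loading 20,000 viable cells per insert corrects for any death or slowed growth during the first 24 hours.

Could X-rays and carbon ions still skew the counts by killing different fractions? Their clonogenic survival may well differ, and trypan blue will pass cells that can never form a colony. However, at these doses, death in a solid tumour line mostly follows failed divisions over several days. To distort the result, a substantial share of dye-excluding cells would have to die between hours 24 and 29, and few will. Cells that are doomed but still crawling properly belong in a measurement of that day's activity. Five hours also leaves little room for differences in proliferation, especially after starvation.

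The percentage of sham should therefore track true relative migratory activity closely, within the scatter of the three experiments. A reading of 70% would mean that irradiated cells crossed towards SDF-1α about 70% as readily as sham cells.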